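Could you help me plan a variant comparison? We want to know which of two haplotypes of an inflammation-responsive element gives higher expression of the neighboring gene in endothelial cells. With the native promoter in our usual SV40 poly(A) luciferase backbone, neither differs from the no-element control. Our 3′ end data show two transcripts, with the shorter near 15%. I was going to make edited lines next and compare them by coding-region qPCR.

Hold off on editing until you have an assay that could distinguish the alleles. They might differ in promoting cleavage at the apparently weak proximal polyadenylation site. SV40 leaves almost no room for better cleavage, and coding-region qPCR pools both isoforms. There are few precedents, so test the idea as follows.

1. Make a second backbone, exchanging the entire SV40 site for about 100 base pairs around the proximal site, including its upstream and downstream processing elements. A full UTR would add stability effects.
2. Transfect equimolar no-element and haplotype constructs in both backbones.
3. For each haplotype, calculate normalized fold change over the matching no-element control. The SV40 value estimates transcription, the proximal value gives net output, and proximal divided by SV40 estimates processing. Compare all three between alleles.
4. Verify any processing gain by read-through qPCR using linearized plasmids. Exclude altered decay with actinomycin D and altered initiation with 5′ RACE.
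5. In edited lines, measure total mRNA and the long-to-total ratio, with and without cytokine. Measure protein separately, because isoforms can shift while protein barely moves.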